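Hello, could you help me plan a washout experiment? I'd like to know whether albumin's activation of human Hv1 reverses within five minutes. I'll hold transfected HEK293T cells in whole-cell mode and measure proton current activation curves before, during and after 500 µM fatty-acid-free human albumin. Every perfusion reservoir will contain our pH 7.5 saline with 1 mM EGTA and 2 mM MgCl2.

Take the EGTA out of every reservoir, including the wash. At 1 mM, this chelator shifts human Hv1 activation in HEK293T cells by about −40 mV and masks the albumin response, leaving you almost nothing to reverse. In the wash alone, its shift could pass for lingering activation. EDTA causes an equally large shift in these cells, so leave that out too.

Flush the lines and use 100 mM HEPES, 100 mM NaCl and 10 mM glucose, pH 7.5, throughout. Then measure recovery against each cell's starting half-activation voltage in that solution.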